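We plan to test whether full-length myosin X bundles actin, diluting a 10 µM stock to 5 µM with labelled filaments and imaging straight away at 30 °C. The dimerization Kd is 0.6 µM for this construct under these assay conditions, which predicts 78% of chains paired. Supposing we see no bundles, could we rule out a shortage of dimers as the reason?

People will ask whether the Kd transfers to your buffer, but yours already applies to these conditions.

You are using an equilibrium figure for a sample that has only just been diluted, and such a sample can lag behind the calculation. That matters when the starting and final states differ greatly. It is probably why myosin X, taken straight from a concentrated stock to a few nanomolar, gives usable single-molecule runs although the arithmetic predicts hardly any dimers.

Your sample may lag too, but it is only travelling from 84% paired to 78%. At every moment along the way, most chains are in dimers. So yes, you could rule out a shortage. Use the equilibrium figure and run the assay as planned.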